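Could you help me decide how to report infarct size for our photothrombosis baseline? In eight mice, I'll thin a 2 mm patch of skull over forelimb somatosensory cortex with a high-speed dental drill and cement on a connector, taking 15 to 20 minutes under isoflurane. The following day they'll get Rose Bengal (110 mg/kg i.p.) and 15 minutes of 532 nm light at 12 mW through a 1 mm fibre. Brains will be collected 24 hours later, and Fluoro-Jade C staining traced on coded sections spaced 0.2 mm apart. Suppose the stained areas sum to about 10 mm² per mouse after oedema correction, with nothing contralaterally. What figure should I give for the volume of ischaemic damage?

I'll follow the damage from its origin to the tracing. Rose Bengal reaches the circulation, light activates it beneath the fibre, vessels clot, and neurons in that territory degenerate. By 24 hours they should stain well and will not yet have been cleared. Summed area times spacing gives 10 mm² × 0.2 mm, or 2 mm³. That is roughly a cylinder 1.6 mm across and 1 mm deep, which is sensible for a 1 mm fibre once light scatters.

Could some of those neurons have died another way? Fluoro-Jade C does not identify the cause, and the undrilled opposite hemisphere cannot exclude injury from drill heat. If drilling killed the top 0.1 mm beneath the whole patch, I get roughly 0.3 mm³. But that would be a poor preparation, and much of it would lie within tissue that becomes ischaemic anyway. Careful, intermittent thinning should contribute far less. Heating from 12 mW of light is probably a few degrees at most, which is also unlikely to kill a comparable volume. A drilled, illuminated sham without dye would confirm this, but I see no basis for subtracting anything.

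Next I ask what gets lost in processing. Sections 0.2 mm apart should cross this lesion about eight times, enough for a sound estimate provided the series spans both ends. The interval already accounts for the tissue between sections, so section thickness needs no further factor. Swelling has been corrected, and any processing shrinkage is part of a conventional histological volume.

I would report a mean infarct volume of about 2 mm³, with the spread across the eight mice, describing it as the oedema-corrected, Fluoro-Jade C-positive volume 24 hours after photothrombosis.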